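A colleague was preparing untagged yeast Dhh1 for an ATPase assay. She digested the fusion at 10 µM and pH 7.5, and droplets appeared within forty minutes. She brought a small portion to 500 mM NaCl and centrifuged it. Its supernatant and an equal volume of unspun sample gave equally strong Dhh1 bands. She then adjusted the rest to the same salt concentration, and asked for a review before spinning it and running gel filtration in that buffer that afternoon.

Go ahead with the spin and the gel filtration in 500 mM NaCl. Raising the salt is a sound way to handle this preparation.

Clarification loses protein when condensates survive the added salt and sediment. That happens with yeast Edc3 and Pat1, whose condensates form below 1 µM and also resist glycerol. Those proteins call for an arginine screen, ideally within an hour, because older condensates take more to dissolve.

Here, the supernatant band matches the unspun band at equal loading. The soluble fraction is therefore close to one, which shows directly that the protein stays in solution under the proposed conditions. This also fits the known salt sensitivity of Dhh1 condensates. An arginine screen would use material without solving any problem.

She should keep the salt in the column buffer, pool the expected peak and measure its concentration as usual. Since lowering the salt can bring droplets back, she should dilute into the ATPase reaction just before use and keep the carried-over salt equal across samples and controls.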